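A vaccinated monkey's spleen can stain for a protein of the challenge virus even when PCR finds nothing. The virus probably got in and was suppressed during the months before sampling, so PCR alone overstates protection.

My other reading concerned deleting a gene essential to mouse sperm precursors. Cells that lose it die, and testes collected late contain mainly cells that escaped, making the deletion look poor. Either way, the evidence has largely gone before anyone looks.

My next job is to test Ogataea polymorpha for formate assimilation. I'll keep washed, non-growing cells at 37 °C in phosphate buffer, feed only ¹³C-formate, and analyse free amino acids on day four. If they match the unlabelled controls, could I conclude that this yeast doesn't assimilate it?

I'd also be looking once, long afterwards, for something perishable. Labelled molecules could vanish as the virus and deficient cells do, here through metabolic turnover, and I'd record a false negative. I could claim only that no label was detectable on day four.

In non-growing Komagataella phaffii on formate alone, most labelling declines between 24 and 72 hours despite refeeding, probably because starvation lets unlabelled biomass carbon dilute the pools. For Ogataea that's only a suspicion. I'll centre the experiment on 24 hours, add a 2-hour sample, and keep day four for comparison, which should expose any decline. I'll also measure formate at each feed and bring the harvest forward if uptake drops sharply.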